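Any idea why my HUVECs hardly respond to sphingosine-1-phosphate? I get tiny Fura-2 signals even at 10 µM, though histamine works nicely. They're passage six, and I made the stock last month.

I'd suspect the stock first. S1P dissolves poorly and sticks to plastic, so your 10 µM may be far less. HUVECs should respond at 0.1 to 1 µM, and histamine shows that your loading and calcium stores are fine.

- To remake it, dissolve S1P in 95:5 methanol and water at 0.5 mg/mL with warming and sonication, then dry aliquots in glass under nitrogen. Resuspend at about 125 µM in 4 mg/mL fatty-acid-free BSA for 30 minutes at 37 °C, and keep 0.1% BSA in the dilutions.
- The receptors may be desensitised, because serum contains plenty of S1P. Rest the cells for two to four hours in basal medium with 0.1% fatty-acid-free BSA, and load without serum.
- Your cells may give little calcium signal despite sensing S1P. Their dominant receptor, S1P1, couples to Gi, and the Gq-coupled contribution varies. Passage six is usually acceptable, but an earlier passage or another donor may do better.

Compare old and fresh stock at 1 µM on rested and unrested cells, with a BSA control. Use one addition per coverslip, keep calcium in the bath and finish with histamine. Look at single-cell traces, since averaging hides scattered responders. If everything stays weak, check phospho-ERK at five minutes. A clear rise means the S1P is active and gives you a better readout.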